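Slicing a root nodule and looking for pink is meant to tell a botanist whether symbiotic bacteria live inside. I have been reading that chickpeas treated with cytokinin, a plant hormone, can make uninfected imitations that turn pink as well, through an unidentified pigment. Colour then overstates infection.

What I take from this is that a sign is exclusive only among the alternatives that someone has examined. A new species or condition can supply another bearer.

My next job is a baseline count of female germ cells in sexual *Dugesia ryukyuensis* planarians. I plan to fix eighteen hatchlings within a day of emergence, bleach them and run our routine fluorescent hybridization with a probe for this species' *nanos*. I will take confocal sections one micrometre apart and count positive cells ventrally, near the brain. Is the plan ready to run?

I am letting one sign establish identity where I have never surveyed what else displays it, and any other bearer would silently join my total. My pink is *nanos*, and my imitation nodules would be somatic cells expressing it. The baseline would be too high, and clean probe controls would give no warning, because the transcript would really be there.

There is a precedent in newly hatched sexual *Schmidtea mediterranea*. Some 60% of anteroventral *nanos*-positive cells lack *piwi-1*, the marker common to germ cells and stem cells, and are probably somatic. Female counts come out about 2.5 times too large, though male counts do not. For my species, that justifies a check but supplies no correction factor.

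So I need a *piwi-1* probe first. I won't substitute *klf4l*, which catches only about 56% of the female germ cells in those hatchlings. After confirming that nearby stem cells stain clearly, I will count nuclei ringed by both *nanos* and *piwi-1* in single sections, and list the *nanos*-only cells separately.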